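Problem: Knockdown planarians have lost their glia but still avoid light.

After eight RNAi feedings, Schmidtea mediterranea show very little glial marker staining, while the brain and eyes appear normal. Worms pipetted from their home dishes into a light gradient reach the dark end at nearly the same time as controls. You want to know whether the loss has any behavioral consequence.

Likely cause: Rested worms can perform well without normal glial numbers. Delay or failure may emerge only after prolonged stimulation.

Remedy: Record a five-minute baseline. Shake both groups for 20 minutes at 50 to 100 rpm, 25 to 30 centimeters beneath an LED lamp, without warming the water. Do not substitute a brief vibration. Retest at once, scoring position every minute and retaining nonarrivals. Subtract the controls' before-to-after change from the knockdowns' change. If darker positions score higher, a negative result indicates an exposed deficit. Soften the challenge if controls deteriorate.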